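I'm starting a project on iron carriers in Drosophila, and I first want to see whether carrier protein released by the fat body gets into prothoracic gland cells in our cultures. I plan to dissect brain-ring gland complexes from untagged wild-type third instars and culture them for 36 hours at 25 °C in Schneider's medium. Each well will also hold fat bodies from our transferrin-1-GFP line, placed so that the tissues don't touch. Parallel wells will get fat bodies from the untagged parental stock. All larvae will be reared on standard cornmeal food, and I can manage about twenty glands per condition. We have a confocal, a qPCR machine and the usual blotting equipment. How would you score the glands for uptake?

The glands are untagged and do not touch the fat bodies, so any GFP they acquire should have crossed the medium. The question is whether it gets inside prothoracic gland cells. qPCR cannot show protein transfer, and a blot of whole complexes would mix gland with brain and internal protein with surface protein. Confocal sections can separate these.

Schneider's medium contains yeast extract that can fluoresce, and cornmeal feeding and prolonged culture can add tissue autofluorescence. The parental wells share all of these, so they provide the right background. Fat bodies also release growth signals and untagged transferrin, but both conditions receive fat body, and competition would tend to weaken a signal without creating one.

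The gland's basement membrane can trap secreted protein, which makes a bright rim insufficient evidence. Measuring cytoplasm near the large nuclei, away from cell borders, should avoid it. GFP also dims in acidic endosomes, but fixation and anti-GFP staining remove the dependence on its fluorescence. The antibody can stick nonspecifically, which the identically stained parental controls will reveal.

Two risks remain. GFP is a stable domain that could survive cleavage in the medium and enter cells without transferrin. Also, 36 hours in culture could leave some cells leaky enough to admit protein passively. The parental wells would expose neither problem.

I would wash, fix and stain the complexes with anti-GFP, phalloidin and DAPI, then collect stacks at identical settings. I would score coded images for mean cytoplasmic GFP signal in interior prothoracic gland sections, obtaining one value per gland. The twenty glands per condition would be spread over at least four wells on separate days, with well means compared against the matched parental wells. My two checks would be a fixable dead-cell dye to exclude leaky cells and an anti-GFP blot of conditioned medium to confirm that the released fusion is intact. I am fairly confident that a reproducible internal excess, probably punctate, would show uptake in these cultures, although a negative result would not exclude slight uptake followed by rapid degradation.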